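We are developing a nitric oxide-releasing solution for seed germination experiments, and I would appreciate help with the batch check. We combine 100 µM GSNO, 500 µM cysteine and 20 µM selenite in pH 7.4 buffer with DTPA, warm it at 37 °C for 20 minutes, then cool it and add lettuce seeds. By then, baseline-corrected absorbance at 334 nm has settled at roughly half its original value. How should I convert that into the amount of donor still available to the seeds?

There may be no GSNO left for the seeds. With this much cysteine and selenite, it can be spent in around five minutes. Broadly absorbing secondary products then create a steady signal that resembles leftover donor, even after subtracting A500, so do not convert that reading into a concentration.

Follow one fresh batch from the beginning. Scan the GSNO by itself, introduce selenite and then cysteine, and rescan every half minute for 30 minutes. Track A = A334 − A500, along with raw A480 to spot product growth. The fraction consumed is (A_start − A_min)/A_start, where A_min is the lowest value reached. If absorbance climbs afterward, at least that much was consumed. Disappearance of the 334 nm band supports complete loss. A batch made without GSNO will reveal product absorbance, although it may not be a valid blank to subtract.

If the donor is gone before the seeds go in, try 0.5–3 µM selenite and mix immediately before use. These timings come from warm buffer, so repeat the scans at your soaking temperature.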